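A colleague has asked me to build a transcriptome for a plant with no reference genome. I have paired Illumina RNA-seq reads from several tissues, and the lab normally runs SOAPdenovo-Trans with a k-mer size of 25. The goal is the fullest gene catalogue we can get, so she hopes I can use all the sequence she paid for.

The assembler has to decide my trimming. Gentle trimming helps Trinity and Trans-ABySS slightly, but here it could roughly halve the conserved genes BUSCO finds. I'll run Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if nearly a quarter of her reads vanish. The evidence comes from few species, so I'll check against a lightly trimmed assembly. I'll also compare k = 21 and multiple k-mers with Trinity, since either can make SOAPdenovo-Trans at least as complete on strictly filtered reads.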